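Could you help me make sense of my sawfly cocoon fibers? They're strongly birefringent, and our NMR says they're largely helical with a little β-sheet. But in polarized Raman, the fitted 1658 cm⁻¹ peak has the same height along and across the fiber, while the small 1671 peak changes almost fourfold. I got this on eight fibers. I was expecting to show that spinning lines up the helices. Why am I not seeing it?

Your helices may well be aligned. Near 1658, axial α-helices scatter more strongly along the fiber and 3₁-helices across it, so a mixture can cancel. Check whether your NMR supports both types.

Normalizing each spectrum to its amide I maximum also forces that peak to match. Refit unnormalized spectra over 1150 to 1750 cm⁻¹ with shared positions and widths, and compare the helical bands near 1266, 1416 and 1241. Clear polarization at both 1266 and 1416 indicates aligned helices, whereas 1241 alone could be sheet. Only if all are isotropic would I suspect poorly aligned or tilted helices. Birefringence can't decide this, because the sheets contribute too.

Polarized FTIR is the quickest independent test. Aligned α-helices give amide I stronger along the fiber and amide II stronger across it, but mixtures can cancel here too, so include 1265. Failing that, try X-ray diffraction on a parallel bundle, where a meridional arc near 0.51 nm would indicate aligned coiled coils.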